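When does "just as good" mean only "not yet challenged"? Grey mould lacking certain defences against reactive oxygen does nearly as well as its parent on detached tomato leaves, but clearly worse on attached leaves of other plants. The tomato may attack it more feebly, although that explanation is untested.

Improved enzyme-secreting variants of another fungus, Trichoderma, can be indistinguishable from their parent as germlings, and stand out after about three days of induction. Their advantage probably counts only under a heavy workload. In each case, an apparently easy test hides a real difference.

Try this exercise.

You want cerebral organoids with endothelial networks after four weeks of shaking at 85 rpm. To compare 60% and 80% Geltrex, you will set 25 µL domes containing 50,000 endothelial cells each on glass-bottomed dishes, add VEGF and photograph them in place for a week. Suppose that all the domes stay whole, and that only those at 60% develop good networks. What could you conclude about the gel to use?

To solve it, notice that durability is being scored where nothing threatens it, which allows weak and strong candidates to tie. The supported dome corresponds to the tomato leaf or the germling, and collection and shaking correspond to the tougher host or the heavy secretion. The tie says little about floating droplets. The match is incomplete, though, because a second omission, the organoid, makes the firmer gel look worse at vascularising than it is. Together, these would wrongly make 60% seem better at no cost.

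You could conclude only that 60% suits endothelial cells in stationary domes. Around an organoid, the gel is a short-lived carrier whose breakdown brings the cells onto the tissue, and 80% does yield networks there. Droplets at 60% branch more but break easily, so start at 80%. Before going lower, test with organoids, transfers and shaking, holding the cells at 2,000 per µL, and record intact droplets alongside CD31 coverage and ingrowth.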